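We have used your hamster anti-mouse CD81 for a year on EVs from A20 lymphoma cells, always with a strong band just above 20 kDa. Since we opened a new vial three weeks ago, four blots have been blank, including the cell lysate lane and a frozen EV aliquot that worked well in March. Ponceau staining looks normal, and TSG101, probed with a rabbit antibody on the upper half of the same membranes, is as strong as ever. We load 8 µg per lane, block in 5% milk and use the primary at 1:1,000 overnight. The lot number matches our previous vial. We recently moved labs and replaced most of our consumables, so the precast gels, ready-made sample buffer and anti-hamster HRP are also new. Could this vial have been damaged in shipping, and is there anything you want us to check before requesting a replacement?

I suspect the new sample buffer more than the vial. Hamster CD81 antibodies generally need intact disulfide bonds, and many ready-made buffers contain reducing agent, which would erase CD81 while sparing TSG101.

1. Check the label for DTT, mercaptoethanol or TCEP. Run fresh lysate and your March EVs (if not already reduced) in non-reducing buffer, heated at 70°C for 10 minutes. Omit running buffer antioxidant, and keep reduced samples several lanes away for TSG101.
2. Check that the new secondary recognizes Armenian hamster IgG, since anti-Syrian reagents may bind poorly. Spot 1 µL of primary on nitrocellulose, dry, block and probe with secondary. No signal suggests you need a different secondary.

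If the spot works but non-reduced samples stay blank, send us the images and lot number to request a replacement.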